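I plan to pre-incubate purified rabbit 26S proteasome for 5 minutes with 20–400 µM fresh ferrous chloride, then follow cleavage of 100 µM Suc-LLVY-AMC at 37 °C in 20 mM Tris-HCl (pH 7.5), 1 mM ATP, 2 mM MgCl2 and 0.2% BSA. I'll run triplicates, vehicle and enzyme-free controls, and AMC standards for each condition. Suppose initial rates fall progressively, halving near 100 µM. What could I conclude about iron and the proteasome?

Each ferrous ion brings two chloride ions, so your titration also adds 0.04–0.8 mM chloride. Salt can affect proteasome activity, but the Tris-HCl and magnesium chloride already supply roughly 20 mM chloride in every well. At the halfway point you add only 0.2 mM, an increase of about 1%, and even the highest dose adds only about 4%. That is far too little to halve the rate, so the effect belongs to the iron.

Your AMC standards account for any fluorescence quenching, and the enzyme-free controls account for background signal and substrate breakdown. You could therefore conclude that iron added as Fe(II) inhibits the chymotrypsin-like peptidase activity of purified rabbit 26S proteasome in a concentration-dependent way, with an apparent IC50 near 100 µM after a 5-minute pre-incubation. Report that figure as added iron in this buffer, since ATP and BSA bind some of it and Fe(II) oxidizes in air at pH 7.5. It is evidence of inhibition in a purified system, with the mechanism still open.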